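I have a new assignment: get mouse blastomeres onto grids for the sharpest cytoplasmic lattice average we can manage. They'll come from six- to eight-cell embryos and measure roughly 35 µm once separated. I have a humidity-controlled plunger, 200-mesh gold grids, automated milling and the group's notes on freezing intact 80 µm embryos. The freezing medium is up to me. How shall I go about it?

The tempting route is to begin with what serves the larger object and stop as soon as it works. Yet I'm choosing an amount with two opposing effects, only one of which announces itself. Approached from the generous end, such a search finishes on the first try, however far that is from the best setting.

Too little cryoprotectant will show up as crystals. Too much will merely leave proteins fainter against the solvent and harder to align, and without a comparison I'd think that normal. Smaller cells probably freeze faster, so copying the embryos' 7.5% each of DMSO and ethylene glycol would give away contrast for nothing.

Diameter alone can't tell me the right dose. The known working value for these cells is 2.33% of each, and 1.75% is too little. After removing the zona and dissociating, I'll give them 3 minutes in KSOM with 1.75% of each and 3 minutes with 2.33%. I'll deposit them in 2–3 µL, widely spaced because clusters vitrify worst, blot for about 6 seconds at 25°C and 95% humidity, and aim to reach the ethane within ten minutes of starting dissociation. Since plungers differ, I'll also freeze a step higher and a step lower, and settle on the least that reliably yields vitreous lamellae.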